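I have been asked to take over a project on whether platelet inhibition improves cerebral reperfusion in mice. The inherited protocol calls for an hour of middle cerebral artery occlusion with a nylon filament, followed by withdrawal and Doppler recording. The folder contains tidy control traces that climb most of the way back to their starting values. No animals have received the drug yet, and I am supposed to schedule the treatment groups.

What would the drug have left to fix? Plain nylon obstructs mainly mechanically, and these controls largely recover by themselves, so a negative result would tell me little. I need a deficit that survives withdrawal. A platelet-activating collagen coat should hold recovery to roughly a third of baseline.

For 20–25 g animals, I will heat-blunt, mark, and disinfect 20 mm lengths of 6-0 nylon. Then I will dip them repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry them. My target is about 5 µg each, calculated as the batch's dry weight gain divided by filament count. I will keep them dry and leave out heparin.

Support for this is thin, and thrombosis is inferred, so I will first compare diameter-matched coated and plain filaments under vehicle. Flow must fall below 20% of baseline for the 60-minute occlusion, and the coated group should stay low through the next hour. That variance will set my group sizes. Perforations and failed occlusions justify exclusion, but poor reflow alone never does.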